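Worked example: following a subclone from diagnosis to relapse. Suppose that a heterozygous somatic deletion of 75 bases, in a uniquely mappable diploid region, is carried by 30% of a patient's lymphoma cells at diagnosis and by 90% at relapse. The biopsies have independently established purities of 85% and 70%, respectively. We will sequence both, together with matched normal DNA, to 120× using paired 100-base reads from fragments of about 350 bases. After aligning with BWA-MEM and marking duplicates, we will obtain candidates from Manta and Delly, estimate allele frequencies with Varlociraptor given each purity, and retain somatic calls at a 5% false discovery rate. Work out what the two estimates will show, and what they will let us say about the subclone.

The purity-adjusted allele frequencies will be about 0.15 at diagnosis and 0.45 at relapse, showing that the subclone has expanded from a minority to dominate the lymphoma.

A heterozygous deletion occupies one of two copies, so its frequency is half the fraction of tumour cells carrying it. Normal cells dilute these values to 12.75% and 31.5%, or roughly 15 and 38 supporting reads out of 120. Both should be called comfortably. After purity correction, the sampling standard errors are roughly 0.04 and 0.06, making the rise about four times its own standard error.

Reads crossing a 75-base deletion are often soft-clipped, so might they be undercounted? Varlociraptor realigns reads against both alleles and models their uncertainty, and unique flanking sequence makes the junction easy to recognise. Any remaining bias would act similarly in both biopsies and could not create or erase a threefold rise.

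Doubling the estimates gives about 30% and 90% of tumour cells. The subclone was enriched at relapse, although this does not establish that the deletion drove its expansion.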